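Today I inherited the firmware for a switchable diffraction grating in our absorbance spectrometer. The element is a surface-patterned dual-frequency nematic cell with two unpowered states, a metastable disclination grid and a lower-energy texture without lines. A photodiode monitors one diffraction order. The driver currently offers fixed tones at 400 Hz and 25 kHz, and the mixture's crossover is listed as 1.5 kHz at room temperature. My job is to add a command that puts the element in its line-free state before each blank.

The command must first sweep downward through the crossover at moderate, constant voltage. That is where strong director fluctuations unsettle the disclinations, and neither existing tone goes near it. Simply calling the 400 Hz routine would tip the bulk upright, yet fragments of grid could return when the driver stops and alter my blank.

I will add a ramp from 5 kHz to 1 kHz, starting with 8 Vrms and about thirty seconds. After it comes a 400 Hz hold, long enough to leave the element mostly vertical and without lines, and then power-off. The housing may be warmer than the room, which raises the crossover, so I need to find it at operating temperature and check that my ramp spans it.

These timings are only starting guesses. I will tune them under a microscope, slowing the ramp or raising the amplitude if lines remain. Over repeated cycles I will inspect the relaxed, unpowered element, with the polarizers out as well, before trusting any photodiode reading as a sign that the grid is gone.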